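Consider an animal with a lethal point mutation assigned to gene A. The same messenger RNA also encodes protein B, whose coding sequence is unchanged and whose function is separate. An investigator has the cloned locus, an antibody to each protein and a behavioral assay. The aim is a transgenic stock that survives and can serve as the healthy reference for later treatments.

A hasty rescue with A alone could label impaired animals as normal, making treated animals look less affected than they are. The error begins with the shared RNA. A mutation that changes its stability or translation can reduce B without touching B's sequence.

Set wild-type B to 1, and call the mutant locus's output m. Adding A alone leaves functional B at m. So does adding A with catalytically dead B. If survival requires a level s and normal behavior requires a higher level h, then whenever s < m < h, the stock lives but performs poorly.

Only active B closes that gap. Unless you have measured m to be near 1, supply both intact coding sequences in their natural arrangement, preferably under a promoter known to rescue.

Estimate B from replicate westerns of controls, mutants and rescued animals, collected before mutants die:

Relative B = (sample B / sample loading signal) / (control B / control loading signal).

Then score every animal for defects before excluding any, and compare behavior with background-matched wild type. Address overdose by testing zero, one and two transgene copies in wild type with insertion-site controls. How often alleles deplete their partners is poorly known, so measure yours.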